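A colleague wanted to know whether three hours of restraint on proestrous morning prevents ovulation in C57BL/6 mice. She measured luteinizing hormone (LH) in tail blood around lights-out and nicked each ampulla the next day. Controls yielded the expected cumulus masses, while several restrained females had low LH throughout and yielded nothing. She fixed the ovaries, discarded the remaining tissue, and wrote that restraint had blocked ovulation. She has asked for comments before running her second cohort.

The claim goes beyond the dissection, because most of each oviduct was never examined. Oocytes occupy the ampulla only for a while. A female that ovulated early can have low evening LH and nothing in the ampulla, yet carry oocytes closer to the uterus.

For now, the draft should read: "No surge was detected within the sampling window, and no oocytes were found in the ampullae of these females. Normally timed ovulation was disrupted." Early, delayed and blocked ovulation all remain possible. She can section the fixed ovaries for fresh corpora lutea, but vaginal smears will not help, as cornification occurs without ovulation.

In the second cohort, she should take both oviducts whole, with the ovary and a stub of uterus attached, 16 to 17 hours after the expected LH peak. Same-day controls must show swollen ampullae with cumulus-enclosed oocytes. Working in buffered saline under a dissecting microscope, she can puncture and count any swollen ampulla as before.

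The essential change is to tease every oviduct with an unswollen or empty ampulla open from end to end, using fine needles and noting oocyte number, location and any damage. Oocytes in the ampulla mean approximately normal timing, and oocytes beyond it suggest early release. Only when both tubes are completely searched and empty should she enter "no ovulation detected by collection."

She should then call surges separately, using a cutoff such as mean proestrous morning LH plus three standard deviations, and cross-tabulate the two outcomes.

As a loose guide, she might expect downstream oocytes in about a tenth of mice lacking a detected surge. The evidence is sparse and cohorts vary widely, so she needs her own estimate. Such oocytes would not prove an early surge, and confirming early ovulation would take a cohort collected sooner.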